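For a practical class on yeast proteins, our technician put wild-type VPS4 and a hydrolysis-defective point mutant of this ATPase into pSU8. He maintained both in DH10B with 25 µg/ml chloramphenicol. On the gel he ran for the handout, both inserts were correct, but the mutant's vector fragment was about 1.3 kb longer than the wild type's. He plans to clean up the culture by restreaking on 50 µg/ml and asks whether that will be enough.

Doubling the antibiotic would probably favour the very plasmid he wants to lose. An intact insert with 1.3 kb of extra backbone points to IS10, which DH10B can carry, sitting between the cat promoter and start codon. The element probably helps burdened cells resist chloramphenicol, and 25 µg/ml is already enough to select it. The normal wild-type clone offers no reassurance, because a single substitution can change a construct's stability.

He should go back to unaffected mutant DNA, transform again, and use about 10 µg/ml for all plates and liquid cultures. A plate of untransformed cells will show whether a slightly higher dose is needed. Simply moving the altered clone to weaker medium will not repair it.

To establish the cause, he should sequence a PCR product spanning the cat promoter and look for IS10 with a 9 bp duplication at its ends. Support for the lower dose is still limited, so he should grow the class stock with minimal passaging and check both fragments against saved starting DNA before handing it out.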